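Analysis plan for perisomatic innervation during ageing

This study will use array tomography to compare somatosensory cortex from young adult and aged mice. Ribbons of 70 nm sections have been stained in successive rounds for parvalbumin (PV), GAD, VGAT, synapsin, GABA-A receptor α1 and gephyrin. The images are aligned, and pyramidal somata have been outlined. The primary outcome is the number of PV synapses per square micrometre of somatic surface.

Analysts will accept PV boutons showing GAD, VGAT and synapsin together on at least two consecutive sections, with adjacent soma-facing α1 on at least one. Only then will gephyrin be revealed and scored as a separate outcome. Even at this resolution, about a fifth to a third of somatic inhibitory synapses lack detectable gephyrin. Making it compulsory would lower densities, select large boutons and confound scaffold changes with synapse loss. Because reports conflict and the fraction may depend on age, we will check negative contacts by electron microscopy in each group.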